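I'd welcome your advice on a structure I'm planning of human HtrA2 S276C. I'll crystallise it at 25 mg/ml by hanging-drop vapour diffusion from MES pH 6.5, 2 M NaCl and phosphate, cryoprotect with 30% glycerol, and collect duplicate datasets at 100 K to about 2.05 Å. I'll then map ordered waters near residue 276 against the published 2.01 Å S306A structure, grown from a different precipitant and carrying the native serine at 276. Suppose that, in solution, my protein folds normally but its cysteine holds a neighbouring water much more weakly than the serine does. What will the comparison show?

Most likely, the water beside serine 276 in the published structure will be missing from yours, or will appear as a weaker, displaced peak, while the surrounding fold looks essentially the same.

At about 2 Å, a water gives clear density only if it occupies the same position in a good fraction of the molecules. A thiol is a poorer hydrogen-bonding partner than a hydroxyl, and the larger sulfur also crowds the site. Cooling to 100 K can preserve some density for a loosely held water, so it need not vanish completely.

The different precipitant could rearrange waters on exposed surfaces or at crystal contacts. However, a water held against the protein by specific hydrogen bonds depends mainly on those partners, and 2 M NaCl lowers water activity by only roughly 7%. Short of an ion or lattice contact at that very spot, which your model would reveal, the conditions are unlikely to explain its loss.

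The resolutions are well matched, so expect both datasets to show this local change while retaining most other well-bound waters nearby.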